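Pass a field isolate of avian reovirus through cleanup resin, amplify it and sequence it, and only a few reads in a hundred may be viral. A culture-adapted control does far better, possibly through higher titer. Plan your run around that control and you will order too little sequencing.

Now think of mice warmed to imitate fever. The chamber temperature that suits the standard laboratory strain pushes another strain, C58/J, too high, possibly because those animals are hyperactive. In each case, a well-behaved reference tells you about itself, and you hear a promise about something else.

Let's take that to the microscope.

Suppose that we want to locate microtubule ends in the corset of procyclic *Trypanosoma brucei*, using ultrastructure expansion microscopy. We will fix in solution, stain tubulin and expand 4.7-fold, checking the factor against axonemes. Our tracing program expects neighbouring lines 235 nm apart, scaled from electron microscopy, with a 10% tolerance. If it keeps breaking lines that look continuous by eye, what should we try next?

Notice that we validated the setting on one object and imposed it on another. That only works if they agree in the very property we are using. The axoneme is our cooperative virus, our standard mouse. The corset is the one we never calibrated, and in this instance the program expects lines too close together. Its broken traces could be scored as ends that don't exist.

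You couldn't deduce the right number, so I'll tell you. It is about 300 nm, apparently sixfold expansion, in cells whose length and axonemes follow the 4.7-fold gel. Composition probably accounts for the difference. So measure the corset itself. Pick ten or so patches parallel to the coverslip, and search their Fourier spectra from 0.8 to 2 times your prediction. Give the tracer the mean that you find, with room for roughly 240–380 nm, and check its lines against the image.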